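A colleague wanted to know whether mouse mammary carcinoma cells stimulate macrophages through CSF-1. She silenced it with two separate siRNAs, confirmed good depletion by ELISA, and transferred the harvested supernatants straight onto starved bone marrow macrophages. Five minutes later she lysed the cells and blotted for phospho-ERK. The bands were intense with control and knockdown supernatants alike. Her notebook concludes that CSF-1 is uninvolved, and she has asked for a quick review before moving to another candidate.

The depletion is convincing, but the conclusion is premature. Nothing here shows that the macrophages could register a drop in stimulus. If the supernatant is very potent, the surviving CSF-1 and other ERK activators may still drive a maximal signal.

She should apply control supernatant neat and at 1:5, 1:20, 1:50 and 1:100, extending the series until the bands weaken. The useful dilution gives a signal slightly under the plateau yet clearly above unstimulated cells. She should settle on it before starting independent repeats, then dilute every supernatant by that factor in serum-free medium. The warmed mixtures should fully replace the starvation medium, and her five-minute lysis can stay. The 1:20 starting point used for glioblastoma IL-8 on brain endothelium may not suit macrophages.

If knockdown now lowers the signal, recombinant CSF-1 added back to the diluted control level should restore it. A neutralising antibody provides an independent check. Partial loss is the realistic expectation. She should present both the neat and diluted results, claiming a contribution only at the dose where she sees one.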